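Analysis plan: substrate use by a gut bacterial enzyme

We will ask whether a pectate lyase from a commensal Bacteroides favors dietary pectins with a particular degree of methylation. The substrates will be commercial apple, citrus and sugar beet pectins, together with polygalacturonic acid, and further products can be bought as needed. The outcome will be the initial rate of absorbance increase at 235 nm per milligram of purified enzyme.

The customary analysis ranks products at one concentration and credits the order to methylation, although the products differ in other ways. Lyase rates can follow molecular weight more closely than ester content. A preference can also disappear at high substrate concentration when Km varies widely and Vmax varies little. We will test how far either applies to this Bacteroides enzyme.

Substrates. We will assemble about fifteen pectins, with no rhamnogalacturonans. For each lot we will determine methylation, size distribution, galacturonic acid content and acetylation, and use those values in place of supplier specifications.

Initial check. Part of one methylated pectin will be sonicated and reanalyzed to establish that it is smaller and equally methylated. It will be assayed with its parent and polygalacturonic acid at 0.1 and 2 mg/mL. A difference from the parent will indicate sensitivity to size, and a shift in substrate rate ratios will indicate dependence on concentration.

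Panel model. All pectins will be assayed at 0.5 mg/mL, starting with 50 mM Tris, pH 8.0, and 1 mM calcium chloride. With predictors standardized, we will fit:

rate = b0 + b1(molecular weight) + b2(methylation) + b3(methylation²) + b4(galacturonic acid) + b5(acetylation).

Should size and methylation be strongly correlated, we will add products that break the association. We will drop each pectin in turn to see whether the conclusion depends on one lot.

Kinetics. Three high-molecular-weight pectins, approximately 0, 55 and 80% methylated, will be assayed from 0.01 to 2 mg/mL. Plots will be examined for substrate inhibition before fitting. We will compare Km and Vmax/Km, giving Vmax/Km alone for curves that do not level off.

Decision. We will report a methylation preference, with its concentration range, if it remains after adjustment for size and matches the kinetics. Failing that, we will report rates by product and concentration.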